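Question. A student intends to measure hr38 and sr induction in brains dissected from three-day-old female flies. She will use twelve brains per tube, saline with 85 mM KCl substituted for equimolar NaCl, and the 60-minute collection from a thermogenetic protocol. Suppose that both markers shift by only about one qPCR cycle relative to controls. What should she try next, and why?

Model answer. Osmotic shock is the obvious worry, but the equimolar substitution keeps osmolarity constant. More telling is that the interval was established with one trigger and is being applied to another. Until enough time has elapsed, something that develops slowly is indistinguishable from something that hardly works. Frog oocytes expressing the channel polycystin-2 show this: they yield no current after the usual few days, but do after a week.

Thermogenetic firing is her quick benchmark, and by its deadline she would underestimate induction and perhaps conclude that depolarization had failed.

Although KCl depolarizes promptly, its gene response lags, for reasons that remain unknown, and shifts this small are expected at 60 minutes. She should keep the same saline, incubate continuously for 90 minutes and lyse immediately, including both time-matched saline and freshly dissected controls. Her main marker should be hr38, whose larger shift is easier to distinguish from replicate scatter.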